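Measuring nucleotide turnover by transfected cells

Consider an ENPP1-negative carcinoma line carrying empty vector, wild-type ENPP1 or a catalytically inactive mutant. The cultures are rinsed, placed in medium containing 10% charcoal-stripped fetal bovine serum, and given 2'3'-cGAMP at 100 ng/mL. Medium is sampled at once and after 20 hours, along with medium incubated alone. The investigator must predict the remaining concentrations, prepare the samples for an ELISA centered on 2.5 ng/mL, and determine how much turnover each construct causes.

Begin by asking which wells contain active enzyme. It is natural to count the serum as a source, because ordinary fetal bovine serum contains ENPP1 and charcoal mainly removes small lipophilic compounds. Stripped serum, however, can be devoid of cGAMP-hydrolyzing activity. Expect roughly 100 ng/mL to persist with empty vector, with the inactive mutant and in medium alone. Substantial loss is expected only with wild-type ENPP1.

The dilution factor equals the expected concentration divided by the assay midpoint. Here that gives 1:40 for all initial samples and for the three stable conditions. Planning for near-total destruction could leave these samples at least ten times too concentrated. Assay the wild-type endpoint at 1:40 and at a lower dilution such as 1:4.

For each condition, recovery R is the final concentration divided by the initial one. The fraction lost through cellular activity is 1 − R(cells)/R(medium alone).

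This stability has been reported for one commercial product and may not follow from every stripping process. Accept a new lot only when recovery in medium alone is nearly complete.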